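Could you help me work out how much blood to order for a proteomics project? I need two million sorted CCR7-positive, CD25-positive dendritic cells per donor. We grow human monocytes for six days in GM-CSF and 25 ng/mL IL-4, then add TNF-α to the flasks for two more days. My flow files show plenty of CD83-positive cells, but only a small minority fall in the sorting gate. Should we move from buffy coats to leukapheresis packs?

The fraction of cells in that gate depends on whether IL-4 is present while TNF-α acts. IL-4 favors CD83-positive cells lacking both CCR7 and CD25, so scaling up from your current files could mean ordering much more blood than you need.

Correct the culture first. On day six, pellet all the cells, including floaters, and wash them three times in plenty of cytokine-free RPMI. Even 1 ng/mL IL-4 lowers CCR7, so exchanging part of the medium is unlikely to be enough. Culture for 48 hours in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no IL-4.

Then calculate the monocytes required as two million divided by the product of three fractions: live dendritic cells recovered per monocyte, the proportion in your gate, and sort recovery.

Roughly half the cells may now be double positive, but that estimate rests on limited evidence and donors vary. Mature cells from your next few donors both ways, and base the order on the lower yields among the washed cultures.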